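Scaling factors in the AMOEBA simulation model are meant to make hydroxyl groups interact realistically with water. The customary factor was tuned on small alcohols. In glucose it weakens hydrogen bonding at every hydroxyl, so the error accumulates. A number established on one class of molecules carries that class's properties into the next.

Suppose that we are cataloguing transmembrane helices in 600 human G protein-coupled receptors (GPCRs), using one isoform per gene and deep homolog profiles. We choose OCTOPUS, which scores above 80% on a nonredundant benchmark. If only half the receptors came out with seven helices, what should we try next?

Our expectation, like the scaling factor, comes from another population. A diverse benchmark dilutes any one weakness, whereas a family probably repeats it, as glucose repeats hydroxyls. The score can therefore promise too much, and we might discard hundreds of ordinary receptors as defective. OCTOPUS can find seven helices in only about half of a GPCR collection, despite its profiles and the familiar fold.

Moving to the next benchmark leader is no remedy, because results are mixed between laboratories and rankings can reverse even among GPCRs. Remove signal peptides, then score several different algorithms on well-characterized members of each large subfamily, using our own pipeline. For the catalogue, prefer curated annotations or a consensus constrained by experimental topology, and inspect the remaining exceptions individually.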